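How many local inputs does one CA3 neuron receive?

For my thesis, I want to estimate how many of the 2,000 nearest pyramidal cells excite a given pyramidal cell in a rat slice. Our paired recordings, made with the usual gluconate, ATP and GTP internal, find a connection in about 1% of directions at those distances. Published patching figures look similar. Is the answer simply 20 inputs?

Paired recordings count connections that still transmit after pipettes have approached under pressure. Spilled ATP and GTP may silence many beforehand, and papers using similar solutions could share that bias. Nearer 5%, or 100 inputs, is plausible.

Before multiplying, interleave standard and ATP/GTP-free internals in separate, matched slices, testing roughly 500 directions each. Compare connections per tested direction, with intervals clustered by animal. If omitting nucleotides raises the rate, multiply that higher rate by 2,000. The evidence is limited and the mechanism unproven, so measure the difference yourself.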